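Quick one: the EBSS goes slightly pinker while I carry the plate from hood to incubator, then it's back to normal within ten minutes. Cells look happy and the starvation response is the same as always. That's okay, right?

Yes, that's fine. EBSS is buffered with bicarbonate, so it loses a little CO2 in room air, the pH rises and the phenol red turns pinker. Back in the incubator it re-equilibrates, which is the recovery you're seeing. With happy cells and your usual starvation response, there's nothing to change.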